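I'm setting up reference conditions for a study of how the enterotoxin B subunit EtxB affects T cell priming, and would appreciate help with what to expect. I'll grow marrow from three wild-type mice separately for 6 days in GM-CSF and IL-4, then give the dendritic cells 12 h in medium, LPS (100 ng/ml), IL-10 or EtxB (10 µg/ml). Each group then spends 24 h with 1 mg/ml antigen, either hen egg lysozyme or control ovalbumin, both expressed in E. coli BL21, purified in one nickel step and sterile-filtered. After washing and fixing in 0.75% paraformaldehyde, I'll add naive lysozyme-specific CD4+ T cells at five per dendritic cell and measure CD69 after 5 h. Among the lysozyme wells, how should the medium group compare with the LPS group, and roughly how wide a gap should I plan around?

The detail that matters is 1 mg/ml of protein from E. coli after a single nickel step. Endotoxin readily comes through that purification and passes a sterile filter. As a rough estimate, such preparations carry hundreds of nanograms to micrograms per milligram, so your antigen pulse probably delivers at least as much LPS as your deliberate treatment, for twice as long. A few ng/ml is enough to mature these cells.

Your medium group will therefore be LPS-matured by the time you fix it. I would expect substantial CD69 induction in both groups, and would plan around little or no gap. The medium group could even come out ahead, because it meets lysozyme while still highly endocytic, whereas cells given LPS 12 h earlier will have begun shutting down uptake.

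The ovalbumin wells won't reveal this. Their dendritic cells will mature too, but without the cognate peptide CD69 should stay low. Any maturing effect of EtxB could be masked in the same way.

Switch to low-endotoxin egg-derived proteins, or clean yours by Triton X-114 phase separation, and assay both, aiming for below roughly 0.1 to 1 EU/ml in the well. Check CD86 and MHC II on medium-treated cells with and without the antigen pulse. Once the pulse leaves them immature, use a pilot with titrated lysozyme to measure the gap, since 1 mg/ml may also saturate CD69.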